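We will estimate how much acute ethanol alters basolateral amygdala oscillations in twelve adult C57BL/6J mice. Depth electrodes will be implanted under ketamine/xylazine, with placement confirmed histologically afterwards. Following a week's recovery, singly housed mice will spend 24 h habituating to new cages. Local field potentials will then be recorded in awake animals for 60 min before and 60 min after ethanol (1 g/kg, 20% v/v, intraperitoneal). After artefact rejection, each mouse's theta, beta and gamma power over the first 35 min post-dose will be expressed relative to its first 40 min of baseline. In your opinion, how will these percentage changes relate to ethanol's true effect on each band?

The obvious reading is that each mouse serves as its own control, so its percentage change measures ethanol's effect. Normalizing does remove differences in electrode signal size, and recovery and habituation should help settle the baseline.

However, only the post-dose period follows restraint, a needle and an intraperitoneal bolus. Could that matter over 35 minutes? The disturbance would have to be brief or weak to be ignored, but the basolateral amygdala responds strongly to aversive events, and arousal and movement alter its theta and gamma power. These responses can last from minutes to tens of minutes, overlapping much of the window, and could rival the effect of a moderate 1 g/kg dose. All twelve mice share this sequence, so averaging won't remove it, and artefact rejection retains real neural responses.

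The percentages will therefore combine ethanol, injection and elapsed time, and could exaggerate, mask or reverse the true effect in any band. Give each mouse volume-matched saline on a separate day, in counterbalanced order, and estimate ethanol's effect from the difference between the baseline-normalized responses.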